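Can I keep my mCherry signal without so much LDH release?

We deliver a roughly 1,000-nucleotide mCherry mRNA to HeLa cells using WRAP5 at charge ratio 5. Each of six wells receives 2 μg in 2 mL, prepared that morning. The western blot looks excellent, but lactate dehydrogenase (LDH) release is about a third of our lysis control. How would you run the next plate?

First try 1 μg per well, which is generally gentle even when fresh. If you need 2 μg, make the particles a month early and refrigerate them already assembled.

Same-day mixing assumes that storage can only hurt. Yet after 30–90 days at 4 °C, the same composition can cause very little leakage and still express well. Free peptide probably does the damage and may gradually join the particles or stick to the tube, although neither explanation has been tested.

1. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so your 12 μg needs 36 nmol.
2. Bring each component to the same volume in 5% glucose. Pipette the mRNA into the peptide, wait 30 minutes, and sonicate for five.
3. Keep the mixture at 4 °C for about a month, since the shortest useful wait is unknown. Save unmixed peptide and frozen mRNA for a fresh control.
4. Before use, check by dynamic light scattering for diameters of 50–90 nm and polydispersity around 0.4 or lower. If the sample is heterogeneous, sonicate for another five minutes.
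5. Put aged and fresh particles on one plate, leaving wells for untreated and fully lysed controls. Omit serum for four hours, because it nearly abolishes expression if present during uptake, then add it to 10%.
6. At 24 hours, calculate percent toxicity from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated). Compare mCherry on a single blot, since separately normalized blots cannot establish equal potency.

Choose the aged batch if toxicity falls, ideally well below 20%, with enough mCherry. If both readings collapse, suspect lost material.

The evidence is thin, so the size of the benefit is uncertain. Retest with other peptides, cells or longer transcripts, and do not apply this to lipid particles.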